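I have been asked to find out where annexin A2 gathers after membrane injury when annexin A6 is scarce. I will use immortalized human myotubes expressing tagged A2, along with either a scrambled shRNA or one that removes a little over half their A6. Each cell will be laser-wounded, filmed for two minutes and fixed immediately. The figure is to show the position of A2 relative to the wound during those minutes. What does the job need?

These are the sort of cells in which a brief recording can mislead, so I should remember when that happens. The trouble comes when short FM1-43 traces are used to count how many myotubes reseal. In one human line with partial A6 knockdown, roughly half those traces give no verdict, although most of the wounded cells come off the glass within an hour. Labs differ on this, and if I wanted a repair rate I would check my own cells by scoring one-hour attachment and viability, with scrambled and unwounded controls.

But my figure is about where a protein sits during the first two minutes. I am estimating no repair rate, and whether a cell would later have detached cannot alter a position I have already recorded.

What I need is the same laser and imaging settings in both groups, a frame before injury, and cells with comparable tag expression. I will confirm knockdown by immunofluorescence, measure A2 signal against distance from the wound, and keep my claims to localization. I will film and fix as planned.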